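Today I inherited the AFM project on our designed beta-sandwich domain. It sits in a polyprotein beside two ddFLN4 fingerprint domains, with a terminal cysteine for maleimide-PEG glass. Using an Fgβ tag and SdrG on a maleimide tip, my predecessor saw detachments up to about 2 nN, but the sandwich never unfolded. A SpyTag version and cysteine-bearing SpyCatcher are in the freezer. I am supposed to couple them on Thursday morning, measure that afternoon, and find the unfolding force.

First I should write out what carries the load: glass, PEG, maleimide adduct, polyprotein, Spy linkage, second adduct, PEG, tip. On Thursday neither adduct will have been stretched or deliberately hydrolyzed.

That differs from the old runs. There the tip anchor was tugged over and over, and force promotes the ring hydrolysis that makes it sturdier. The 2 nN events probably relied on this. My Spy tethers will be pulled just once, rings closed, so I may well reach less force than my predecessor did. The usual cantilevers will do.

I will prepare two tip-and-glass sets, one as planned and one with both pieces incubated in mildly alkaline buffer after conjugation. Only single tethers showing both ddFLN4 domains will count, which also helps me spot alkali damage. Then I will compare medians and 90th percentiles at matching loading rates, since maxima creep upward with sample size.

The mechanism is only inferred. A gain would support it, while no gain would suggest incomplete hydrolysis or another weak link. Meanwhile, SdrG remains my best route to high force.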